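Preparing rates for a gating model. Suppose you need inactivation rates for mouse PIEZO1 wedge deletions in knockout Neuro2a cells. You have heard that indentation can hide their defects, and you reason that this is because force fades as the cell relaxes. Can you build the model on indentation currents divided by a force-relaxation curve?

1. Don't rely on that correction. Fading force is the likely explanation, but scoring and opening pathways may also differ between assays.
2. Record every construct with 500 ms pressure-clamp steps, because these reveal defects that poking can miss.
3. Compare both assays on wild type, a poke-negative deletion and a known slow mutant, scoring time constant and residual fraction at one time, because labs' findings vary.
4. Measure availability after a conditioning pulse, because decay alone doesn't establish inactivation.
5. Once the slow control is detected, fit the model to the pressure-clamp data.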